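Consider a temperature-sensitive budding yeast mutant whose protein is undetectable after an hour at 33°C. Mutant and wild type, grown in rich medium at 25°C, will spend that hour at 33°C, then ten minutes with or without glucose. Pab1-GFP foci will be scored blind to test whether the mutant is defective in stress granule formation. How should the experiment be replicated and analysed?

The control shares a lengthy pretreatment, which would hide a defect if it lowered the control's own response. Malaria knockdowns can mislead in this way, when the uninduced control already transports nutrients poorly and depletion seems to change nothing. In yeast, an hour at 37°C can suppress wild-type granules, which is why holds at that temperature are kept to about ten minutes.

This hour, however, is spent at 33°C, a treatment compatible with granule formation, and it suffices to remove the protein. Wild type therefore provides a usable baseline.

Proceed with three biological replicates, scoring at least 100 cells per sample immediately after starvation. For each replicate, subtract the percentage of fed cells with foci from that of starved cells. Compare these induction values between strains, treating the culture as the unit of replication.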